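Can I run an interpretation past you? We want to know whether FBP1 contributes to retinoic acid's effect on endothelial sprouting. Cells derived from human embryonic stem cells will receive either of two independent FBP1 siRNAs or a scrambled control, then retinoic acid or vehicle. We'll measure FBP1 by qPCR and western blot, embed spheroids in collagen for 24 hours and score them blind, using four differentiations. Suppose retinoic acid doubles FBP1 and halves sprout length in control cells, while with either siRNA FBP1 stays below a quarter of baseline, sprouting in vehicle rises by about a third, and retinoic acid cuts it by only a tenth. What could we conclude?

I picture a cell taking up siRNA, losing its FBP1, meeting retinoic acid and then spending a day pushing into collagen. Is it still depleted when it sprouts? Knockdown usually lasts several days, and here FBP1 stays below a quarter of baseline even with retinoic acid, so escape doesn't look like a problem.

That cell could also lose unintended transcripts or react to the RNA itself. But the scrambled control experiences the same transfection, and two independent sequences would have to share an off-target effect that both increases sprouting and blunts the retinoic acid response. That seems unlikely, and general toxicity would usually shorten sprouts.

I also wonder whether the depleted cells are simply sprouting at their limit, hiding the inhibition. Setting control vehicle to 100, retinoic acid gives 50, while knockdown gives about 133 and 120. The loss shrinks from 50 units to about 13, so the higher baseline alone doesn't explain it. A ceiling would have to conceal a drive of roughly 240 for a true halving to leave 120, and nothing here suggests that.

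I would conclude that FBP1 restrains basal sprouting and is needed for much of retinoic acid's inhibitory effect in this assay, supported by the knockdown-by-treatment interaction across differentiations. The remaining tenth could reflect residual FBP1 or another pathway. Rescue with siRNA-resistant FBP1 would strengthen the case, and modest overexpression would test whether doubling it is sufficient, but your claim that it contributes stands.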